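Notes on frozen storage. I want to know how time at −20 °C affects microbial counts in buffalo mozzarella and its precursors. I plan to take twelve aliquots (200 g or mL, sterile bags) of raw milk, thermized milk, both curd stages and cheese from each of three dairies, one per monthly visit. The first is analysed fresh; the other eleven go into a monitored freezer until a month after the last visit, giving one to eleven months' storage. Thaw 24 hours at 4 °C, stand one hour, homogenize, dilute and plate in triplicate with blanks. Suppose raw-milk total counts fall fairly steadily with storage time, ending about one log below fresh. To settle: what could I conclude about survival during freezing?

Survival means comparing the same material before and after freezing, but these aliquots come from twelve different batches per dairy. The fresh count belongs to visit one, the eleven-month count to visit two and the one-month count to visit twelve. Storage time is therefore tied to collection date, and no frozen sample has a known starting count.

Could the batches differ enough to matter? Raw-milk counts can readily shift by half a log to a log with hygiene, cooling and weather, which is as large as the whole effect. A smooth seasonal cycle alone would fit poorly, since visits one and two are only a month apart, so some real freezing loss is plausible. However, a heavily contaminated first batch, with a gradual rise in counts over the later visits, would give the same curve without any death. Three dairies help with isolated lapses but may share weather and trends, and triplicate plates only reduce counting error.

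The fix is to split one well-mixed batch of each material from each dairy into twelve aliquots, count one fresh and thaw one each month. If the monthly visits must stay, I should count part of every collection fresh and calculate each loss from its own baseline.

As planned, I could conclude only that the longer-stored samples had lower counts. That is compatible with death in the freezer, but I could not report 10% survival or a rate of loss.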